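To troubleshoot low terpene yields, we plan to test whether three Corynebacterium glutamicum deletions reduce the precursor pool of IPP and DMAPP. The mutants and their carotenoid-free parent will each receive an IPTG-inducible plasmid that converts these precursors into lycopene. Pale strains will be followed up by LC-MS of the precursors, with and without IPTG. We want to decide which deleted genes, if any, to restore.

**Basis for inference.** Each deletion will be judged in cells lacking the lycopene pathway. A heme-consuming sensor can make a mutant's surplus become a shortage, possibly because consumption affects the strains unequally. Our reporter also draws on what it measures and might mislead likewise. LC-MS of reporter strains would not reveal this, even without IPTG, since leaky expression still yields enzymes.

**Design.** The parent and all three mutants will be grown with empty vector, uninduced reporter and induced reporter, in four biological replicates. Medium, carbon feed and sampling time will be matched. We will quench and extract every sample identically and quantify combined IPP and DMAPP per unit dry weight by LC-MS.

**Analysis.** We will calculate mutant-to-parent ratios within each condition. Color will remain an accepted proxy, under these conditions, only for those mutants whose ratios agree with and without the reporter.

**Action.** We will restore a gene and retest terpene yield when its deletion gives an empty-vector ratio clearly below one, whatever the color of its reporter strain.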